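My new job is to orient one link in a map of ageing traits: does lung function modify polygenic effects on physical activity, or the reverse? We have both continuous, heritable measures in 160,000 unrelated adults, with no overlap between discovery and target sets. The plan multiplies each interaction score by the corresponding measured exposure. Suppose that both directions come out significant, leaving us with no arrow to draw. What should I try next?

Leakage between training and testing is the obvious suspect, but these sets share neither people nor relatives. What bothers me more is that each test takes as an input something its own outcome may have helped to make. Such an input hands the model part of the answer, so one real relationship can show up as two.

Say that only activity is a modifier, scaling a genetic value g for lung function. Measured lung function then holds g × activity. When I treat it as the exposure, the scan recovers g, and my product holds about g² × activity. Of course that predicts activity. I'd draw a double arrow where a single one belongs. Another cohort would inherit the same upward bias, and robust errors wouldn't shift the estimate.

I'll rebuild both products with the exposure's additive polygenic score in place of its measurement. That means scanning each trait additively in discovery, standardizing the scores, and checking that each predicts its trait in the target set. Each model keeps the measured exposure, the outcome's additive score, the interaction score and covariates. I'll correct for two tests and simulate their power on our genotypes.

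If just one survives, and the other was reasonably powered, that supports a direction without proving causation. If both survive, modification may be mutual. If neither does, I'll mark the link unresolved, because the scores may miss a real effect.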